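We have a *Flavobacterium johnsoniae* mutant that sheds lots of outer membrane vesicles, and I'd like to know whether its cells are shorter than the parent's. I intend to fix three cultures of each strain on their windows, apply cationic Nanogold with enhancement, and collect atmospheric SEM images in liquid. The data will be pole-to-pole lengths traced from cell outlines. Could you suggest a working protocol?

A quick reading of these images would go wrong if it took the empty-looking background to mean that your mutant had stopped shedding. Enhanced gold leaves released vesicles indistinct, and counting them calls for the full modified NCMIR counterstain, with its overnight step. Your measurement, however, comes from cell outlines, which gold alone shows clearly. Heavy shedding doesn't change that.

1. Grow each culture overnight in liquid medium on its window, and process it in place.
2. In a fume hood, fix for 30 minutes at room temperature with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4.
3. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes and enhance for 10 minutes, rinsing with double-distilled water between treatments.
4. Image both strains in glucose solution at the same magnification.

Trace cells that lie flat with both poles visible, and handle dividing cells by the same rule in each strain. Summarize lengths by culture before comparing. Keep your gold-only preparation as planned.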